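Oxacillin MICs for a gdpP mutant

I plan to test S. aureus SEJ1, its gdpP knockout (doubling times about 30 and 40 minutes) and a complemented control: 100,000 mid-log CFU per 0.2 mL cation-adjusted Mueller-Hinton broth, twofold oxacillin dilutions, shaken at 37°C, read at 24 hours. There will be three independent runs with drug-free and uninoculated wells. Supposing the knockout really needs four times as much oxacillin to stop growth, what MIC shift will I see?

Let's ask what broth microdilution was built for: fast-growing, undemanding bacteria, including S. aureus. It assumes that they grow in Mueller-Hinton broth, start near 500,000 CFU/mL and become turbid well before reading. Our 100,000 CFU in 0.2 mL matches that inoculum, and the knockout is still a readily cultured staphylococcus.

Could its slower growth make uninhibited wells look clear? We need roughly eight doublings to reach obvious turbidity near 100 million CFU/mL. That takes about four hours for the parent and five to six for the knockout, plus lag. To miss a 24-hour reading, doubling would have to slow to about three hours. That might happen right at the inhibitory threshold, but it applies to both strains, and a 30 versus 40 minute difference is unlikely to move the endpoint a whole dilution. The drug-free wells will confirm adequate growth.

We might also wonder about omitting the 2% NaCl normally used for oxacillin. It mainly helps reveal heterogeneous mecA resistance, which this methicillin-susceptible background lacks, so it should not erase our difference.

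The knockout has the properties the method needs, so we should see about a fourfold higher MIC, or two dilution steps, with the complemented strain near the parent. Individual runs may differ by one step.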